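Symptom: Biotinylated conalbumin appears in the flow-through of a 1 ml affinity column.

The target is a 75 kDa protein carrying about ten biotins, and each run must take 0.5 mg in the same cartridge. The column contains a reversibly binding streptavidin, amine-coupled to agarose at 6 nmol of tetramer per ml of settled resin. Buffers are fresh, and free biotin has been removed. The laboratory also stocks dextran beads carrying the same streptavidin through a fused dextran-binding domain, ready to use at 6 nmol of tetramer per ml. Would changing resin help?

Most people would first try the oriented fusion resin, since random amine coupling can block or damage binding sites. Here that is the right move.

The change can backfire when fusion beads saturate at a much lower ligand density than the coupled beads carry. A fixed bed then holds less target even though each ligand works better. These two resins both carry 6 nmol/ml as used, so there is no loss of density to offset the gain. Proceed as follows.

1. Estimate capacity in mg/ml as density in nmol/ml × usable sites × efficiency × target mass in kDa ÷ 1,000. Allow two sites per tetramer, because a bulky protein probably obstructs the neighbouring pocket. Start with efficiencies of 0.5 for amine coupling and 0.75 for oriented anchoring.

2. Check the present column. It should hold about 6 × 2 × 0.5 × 75 ÷ 1,000 = 0.45 mg/ml, so some breakthrough from a 0.5 mg load is expected.

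3. Check the replacement. It should hold about 6 × 2 × 0.75 × 75 ÷ 1,000 = 0.68 mg/ml. Loading a 1 ml bed to 80% allows about 0.54 mg, which just covers the sample.

4. Pack and equilibrate 1 ml of the fusion resin as stocked. The target carries many biotins, so the weak retention of singly biotinylated proteins on such resins is not a concern.

5. Confirm the capacity, because the starting efficiencies rest on limited evidence. Overload one column, allow 30 minutes of contact, and subtract the protein in the flow-through and washes from the input.

6. Elute and measure the recovered protein, since binding does not guarantee recovery.

7. Run routine samples with the same contact time, at no more than 80% of the measured capacity.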